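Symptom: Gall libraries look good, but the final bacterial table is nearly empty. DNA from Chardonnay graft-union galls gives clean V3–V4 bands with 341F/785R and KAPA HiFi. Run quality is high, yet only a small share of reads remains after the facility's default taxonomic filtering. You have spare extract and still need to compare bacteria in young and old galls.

**Likely cause:** The discarded reads are mainly chloroplast. Inspect their assignments.

**Fix:** Remake the libraries with a reverse primer mismatching chloroplast at its final 3′ base. Blockers are usually unnecessary. Have the last two bases linked by a phosphorothioate bond, or amplify with non-proofreading Taq. Otherwise, expect KAPA HiFi to trim the mismatch and bring chloroplast back.

**Verify:** This behaviour is not consistent between labs, so sequence several extracts with old and new primers. Only if chloroplast nearly disappears should you tentatively budget for 30–90% bacterial reads, the balance being largely mitochondrial.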